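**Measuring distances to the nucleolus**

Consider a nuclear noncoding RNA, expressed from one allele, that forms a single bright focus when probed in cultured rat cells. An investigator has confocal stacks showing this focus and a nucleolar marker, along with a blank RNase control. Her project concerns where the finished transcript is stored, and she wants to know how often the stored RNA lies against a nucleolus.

When an RNA focus stands in for its gene, DNA FISH must first confirm that they coincide, because transcripts can gather far from their source. This investigator is asking about the stored RNA itself, which her probe shows directly, so she can proceed with the images she has.

Segment the foci and nucleoli in three dimensions, and measure the shortest distance between their surfaces in micrometres. Choose a contact threshold appropriate to the optical resolution. Report the distances and the fraction of RNA foci that adjoin a nucleolus.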